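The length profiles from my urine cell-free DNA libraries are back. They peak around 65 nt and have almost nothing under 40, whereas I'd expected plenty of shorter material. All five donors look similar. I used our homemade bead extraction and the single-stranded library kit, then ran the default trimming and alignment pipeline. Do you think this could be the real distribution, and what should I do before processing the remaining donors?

It could be partly real, but I suspect a technical cutoff. Urine cell-free DNA often includes plenty of material under 40 nt, and five similar profiles may simply reflect a shared method. Bead extraction is my first suspect, followed by library cleanups and the pipeline.

Check the pipeline first because it's free. Retrim the raw reads with a minimum length of 15 and plot insert lengths before alignment. If short inserts appear, adjust the length filter and use short-read alignment settings. BWA-MEM's defaults, for example, lose reads under about 30 nt.

If they're absent, use an equimolar mix of kit-compatible synthetic oligos of about 25, 30, 40, 60 and 80 nt. Spike it into spare urine before extraction and, separately, into finished extract before library prep. Losing short spikes only in the first implicates extraction, so try more isopropanol, Q Sepharose capture or a small-RNA-compatible silica method. If you use SPRI beads, even 40% isopropanol with 7.5% PEG leaves most single strands under 40 nt unbound. Try about 54% at the same final PEG, still expecting poor recovery near 20 nt, and recheck the spikes because urine may shift the cutoff. Losing short spikes in both implicates library prep, so use the kit's short-fragment cleanup option if available. Even recovery supports your distribution, though degradation before extraction remains possible.

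Hold the remaining donors until then. Add EDTA to about 10 mM at collection, spin out cells promptly and freeze aliquots at −80 °C, since urine nucleases work quickly. If you change the bench method, redo the first five so everyone is comparable.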